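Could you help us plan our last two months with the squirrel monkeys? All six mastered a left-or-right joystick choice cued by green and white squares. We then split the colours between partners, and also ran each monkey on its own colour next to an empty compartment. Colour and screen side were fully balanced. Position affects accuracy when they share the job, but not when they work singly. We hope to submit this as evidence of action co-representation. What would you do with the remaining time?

First, compare each monkey's solo response rates to its own colour and the other colour. Your training never required holding still, and a monkey that always pushes scores 50% on compatible and incompatible trials alike. More sessions would only repeat that zero.

If they push for nearly everything, spend the time on go/no-go training. Centre the squares, reward correct waiting and pushing, and build up to the full response window. Then repeat each condition, checking that they remain selective.

Your effect might emerge beside the empty compartment too. Published results disagree, so find out before submitting.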